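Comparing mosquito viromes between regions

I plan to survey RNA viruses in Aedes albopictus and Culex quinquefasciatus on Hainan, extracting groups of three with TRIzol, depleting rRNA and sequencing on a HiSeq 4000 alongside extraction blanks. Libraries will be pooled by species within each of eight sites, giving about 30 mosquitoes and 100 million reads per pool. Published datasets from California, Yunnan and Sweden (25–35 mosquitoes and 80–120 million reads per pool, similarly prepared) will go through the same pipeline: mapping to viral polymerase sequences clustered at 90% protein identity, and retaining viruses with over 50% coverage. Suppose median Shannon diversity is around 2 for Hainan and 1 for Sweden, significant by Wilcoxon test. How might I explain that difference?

Shannon diversity here responds to how viral reads are distributed among polymerase clusters. With natural logarithms, values of 2 and 1 correspond to about 7.4 and 2.7 equally abundant viruses. An artefact would therefore need to nearly triple effective diversity.

Unequal sampling is an obvious candidate, but about 30 mosquitoes and 100 million reads sit in the middle of the published ranges. Extra depth mainly adds rare viruses, which contribute little to Shannon diversity. With similar preparation and a shared pipeline, equally diverse viromes should give broadly overlapping values, and these small sampling differences cannot plausibly produce the gap.

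Reagent contaminants or index hopping could add viruses to the Hainan pools. However, they would need to supply a substantial share of viral reads, whereas hopping typically affects around a percent or less. The blanks should expose contamination on the necessary scale, and the coverage threshold removes stray matches.

Host identity matters more for the explanation. Swedish collections will contain different mosquito species, and many abundant mosquito viruses are host-associated and vertically transmitted. Species differences could account for much of the gap. That would leave the measured difference real while preventing its attribution to climate alone.

The likeliest reading is that the sampled Hainan mosquitoes do carry richer or more even RNA viromes. Warmth, year-round breeding and varied larval habitats could sustain more viruses, while Swedish winters impose bottlenecks, but these remain hypotheses alongside host species. Richness and evenness should be reported separately, since one dominant Swedish virus could lower the index without fewer viruses being present. Comparing Culex quinquefasciatus with its closest Culex pipiens complex counterparts across regions would best help to separate geography from host.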